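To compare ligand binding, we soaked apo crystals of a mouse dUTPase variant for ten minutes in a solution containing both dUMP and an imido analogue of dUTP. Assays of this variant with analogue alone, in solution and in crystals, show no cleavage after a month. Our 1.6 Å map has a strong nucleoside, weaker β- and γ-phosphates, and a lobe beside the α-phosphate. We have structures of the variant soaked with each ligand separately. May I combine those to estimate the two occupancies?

Yes, those two structures are the appropriate references. A product soak can mislead when the product in the mixed crystal was made by hydrolysis in the active site. Such product may remain in the pose left by inversion, and modelling it calls for analogue co-crystals aged until they have fully reacted. Your variant leaves the analogue intact for a month, and the soak lasted minutes. The dUMP entered from solution, just as it did in your reference.

Align both single-ligand structures on the protein and copy their ligands in as alternative occupants of the site. Keep the phosphates tetrahedral, and give each ligand one grouped occupancy. If the nucleoside density supports a full site, constrain these to q for analogue and 1 − q for dUMP. Estimate q initially from the β- and γ-phosphates, which belong to the analogue alone.

Because occupancy and B-factors are correlated, repeat the refinement from a few starting values. Finally, check that the dUMP phosphate accounts for the lobe and that the ligand B-factors resemble those of nearby residues.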